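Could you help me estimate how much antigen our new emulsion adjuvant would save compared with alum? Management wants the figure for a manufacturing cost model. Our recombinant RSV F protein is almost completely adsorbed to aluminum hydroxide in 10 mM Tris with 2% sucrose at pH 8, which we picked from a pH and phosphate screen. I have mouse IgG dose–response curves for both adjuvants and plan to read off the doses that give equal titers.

That figure could overstate your savings, because alum without salt can bind nearly all the antigen yet immunize poorly. Your buffer's ionic strength is only about 5 mM. Reformulate with 140 mM NaCl in the final mixture, then recheck adsorption and epitopes. Rerun both alum versions beside the emulsion at three antigen doses spanning a hundredfold range, holding aluminum constant. Calculate savings against whichever alum gives the better antibody response. The evidence for this salt effect comes from a different antigen, so measure it for yours before costing anything.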